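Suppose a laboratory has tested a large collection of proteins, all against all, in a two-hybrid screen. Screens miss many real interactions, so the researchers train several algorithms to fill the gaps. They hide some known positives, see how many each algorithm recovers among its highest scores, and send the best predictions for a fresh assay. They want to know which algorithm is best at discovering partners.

An all-against-all screen also pairs each protein with itself, and those pairs can be positive tens of times more often than the rest. An algorithm that favors them recovers hidden positives and passes the fresh assay, because homodimers are real, yet it may discover almost no partners. So count the self-pairs in every top list. Then remove them from both candidates and hidden positives, exclude training pairs, refill each list to its original length, and recalculate precision. Judge self-pairs in a separate contest. Only a lead among pairs of different proteins shows better partner discovery.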